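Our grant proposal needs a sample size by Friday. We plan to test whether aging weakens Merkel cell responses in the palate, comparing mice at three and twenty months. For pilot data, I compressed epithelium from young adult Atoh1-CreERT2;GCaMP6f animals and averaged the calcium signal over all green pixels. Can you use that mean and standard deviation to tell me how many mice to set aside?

Those numbers may describe the wrong cells. In adult palate, most Atoh1-CreERT2 label can lie outside Merkel cells, and other epithelial cells can respond even more strongly to compression. You could spend twenty months preparing to measure their aging instead.

1. Before Friday, stain pilot or littermate palates for GFP and keratin 8. Divide double-positive area by total GFP-positive area. Labeling may vary with allele and schedule, and a ratio near one would justify keeping your line.

2. Otherwise, budget for VGLUT3-Cre;GCaMP6f mice, with the same validation at both ages. Present the pilot as labeled epithelial responses.

3. Obtain new estimates from individual 9–12 µm cells in a validated cross. Use registered, background-subtracted movies to calculate (F − F0)/F0, where F0 is baseline. Exclude irregular patches and cells that fail to recover or to respond to 75 mM KCl. Allow for only about one in five responding mechanically.

4. For 80% power at two-sided 5% significance, plan roughly 16 × (s/d)² mice per age, where s is the between-mouse standard deviation and d is the difference worth detecting. Mark the number as provisional until those estimates exist.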